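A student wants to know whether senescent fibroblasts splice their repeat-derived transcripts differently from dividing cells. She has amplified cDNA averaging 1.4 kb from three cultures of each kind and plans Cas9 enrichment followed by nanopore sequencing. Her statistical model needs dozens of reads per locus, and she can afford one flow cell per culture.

**Would the usual phosphatase-only preparation support her splicing analysis?**

It probably would not. Abundant 3′ hydroxyls apparently still capture adapters, which occupy over half the pores and leave isoform counts sparse.

**What should she change?**

She should first block 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ (50 µL buffer, 37 °C, two hours), then heat-inactivate and purify. Digesting Cas9 after cutting raises yield further.

**When can she commit all six samples?**

Evidence is limited, so one pilot should first show negligible adapter occupancy and adequate depth per locus.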